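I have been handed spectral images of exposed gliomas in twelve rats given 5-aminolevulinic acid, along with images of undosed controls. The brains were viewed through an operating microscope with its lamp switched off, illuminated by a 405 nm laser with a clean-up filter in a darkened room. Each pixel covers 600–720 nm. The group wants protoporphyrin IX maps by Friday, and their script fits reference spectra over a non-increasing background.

Is that background safe here? It fails when the blue light comes from a filtered white lamp, because leaked red light reflects off tissue and can outweigh the falling autofluorescence. The baseline then rises, and I would need a line whose slope can take either sign. But these rats were lit only by a cleaned-up laser, so there is no lamp light to leak. I will confirm that the undosed brains slope downward, run the script as it stands, and judge each pixel's amplitude against its fit uncertainty.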